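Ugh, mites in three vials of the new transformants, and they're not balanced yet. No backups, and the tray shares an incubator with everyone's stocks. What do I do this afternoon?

Get the tray out of the incubator now, but keep the transformants, which are very likely rescuable.

1. Quarantine the whole tray over soapy water, and warn your labmates.
2. Check adults under the scope and move mite-free ones to fresh, tightly plugged vials, two per line if possible.
3. Keep the originals separately bagged with some ventilation until you see new larvae, then freeze them. If adults are scarce, rescue pupae by brushing them clean.
4. Wipe the shelf, pad and tools with 70% ethanol, and inspect neighboring stocks today and weekly for a month.
5. Flip every two or three days, four or five times, to leave mites behind.

Start balancing in quarantine with clean, marker-positive males, and select for the marker each generation so you don't lose the insertions.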